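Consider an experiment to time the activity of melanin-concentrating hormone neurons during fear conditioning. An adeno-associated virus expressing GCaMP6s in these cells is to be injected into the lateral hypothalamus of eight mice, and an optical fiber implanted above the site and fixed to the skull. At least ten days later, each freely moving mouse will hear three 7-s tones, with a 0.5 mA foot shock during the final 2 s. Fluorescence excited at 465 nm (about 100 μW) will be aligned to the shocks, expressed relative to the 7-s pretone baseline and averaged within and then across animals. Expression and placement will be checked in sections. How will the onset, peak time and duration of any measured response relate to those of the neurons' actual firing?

The fiber reports calcium-dependent fluorescence summed over many cells, so the first consideration is what the indicator does to timing. GCaMP6s binds and releases calcium slowly and also buffers it. After a brief burst, fluorescence rises over roughly a few hundred milliseconds and decays over one to several seconds. Those times are comparable to the 2-s shock, so fluorescence will accumulate during firing and persist afterwards.

The implant and patch cord also transmit movement. A jump could alter light collection, and because it is locked to the shock, averaging would not remove it. With no reference wavelength, this cannot be strictly excluded. However, a skull-fixed fiber over a deep structure collects from a volume that is large relative to the likely displacement. With a secure connection and good expression, artifacts should be small, abrupt deflections that follow the movement. They could blur the exact onset but are unlikely to produce a smooth, sustained rise across eight mice. A 405-nm reference or GFP-only animals would check this.

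The excitation light can bleach and warm tissue, but 100 μW causes negligible heating, and bleaching over one trial should be slight relative to the immediately preceding baseline. Neither should appreciably shift the response.

The measured response should therefore be a delayed, smoothed version of the firing. Its onset should lag by roughly tens to a few hundred milliseconds, making it the most faithful of the three measures. Its peak should come later than peak firing, by roughly a few hundred milliseconds to a couple of seconds, and may fall at or after shock offset even if firing was greatest at shock onset. Its duration should exceed that of the firing by a few seconds. A short post-shock tail would thus not demonstrate continued spiking, whereas a plateau lasting tens of seconds would be hard to explain by indicator kinetics alone.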